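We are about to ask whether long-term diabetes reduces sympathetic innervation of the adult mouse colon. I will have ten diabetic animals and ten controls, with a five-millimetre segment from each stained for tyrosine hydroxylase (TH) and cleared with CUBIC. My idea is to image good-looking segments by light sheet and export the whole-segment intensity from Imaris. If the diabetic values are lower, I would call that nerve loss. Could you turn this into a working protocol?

Before calling a difference nerve loss, make sure both groups contribute the same layers of gut. In iDISCO-cleared neonatal mouse ileum, a good-looking piece can be without part of its outer wall and myenteric plexus, and the axon bundles reaching it fluoresce intensely. The support for this is qualitative imaging. Whether it extends to adult colon or CUBIC is unsettled, so work on the basis that your segments need inspecting.

1. Record autofluorescence as well as TH throughout each segment.
2. Use the autofluorescence to create a 3D surface in Imaris for all twenty animals. Examine the entire circumference for places where the outer coat stops and the submucosal plexus is left open. Give this the most care, because choosing by appearance is no substitute for it.
3. Because your preparation is different, check each suspected gap in orthogonal autofluorescence slices. Over a fold or dent, you will be able to follow the muscle coat without a break. At a true gap it ends, and you should exclude that area.
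4. Define the measurement region within wall that has complete myenteric and submucosal plexuses.
5. Erase the bundles coming in from the mesentery from that region, along with the mucosa and any faecal material.
6. Export the region's TH sum and its volume, and divide the first by the second.

A whole-segment value cannot be repaired afterwards with a correction factor, since the errors have no established size. Attached bundles may inflate it. Absent plexus may reduce it, yet weakly fluorescent muscle disappears at the same time, so the value per volume could stay level or increase. Trimming gives you equivalent anatomy whichever applies.

Set aside time to review all twenty stacks by hand, accept the loss of some tissue, and base your conclusion about diabetes on TH per volume of complete, trimmed colonic wall.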